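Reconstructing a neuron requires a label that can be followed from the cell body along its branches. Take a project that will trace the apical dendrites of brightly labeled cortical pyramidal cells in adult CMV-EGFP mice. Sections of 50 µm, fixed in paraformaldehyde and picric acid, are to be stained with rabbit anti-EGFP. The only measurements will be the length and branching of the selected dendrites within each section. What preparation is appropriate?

Routine immunostaining is appropriate. Extra treatment becomes necessary in this material when astrocytes are to be scored, because they stain weakly unless the sections are heated before antibody is added. The present project measures only neurons that are already bright, and it draws no conclusion about which other cells express the reporter. Faint astrocytes cannot alter its answer, and a benefit of heating for neurons has not been established.

Block the floating sections in 0.1 M phosphate buffer with 0.4% Triton X-100 and 10% heat-inactivated horse serum for 12 hours at 4°C. Transfer them directly to rabbit anti-EGFP, diluted 1:1,000 in the same buffer, for another 12 hours in the cold. Wash, incubate overnight at 4°C with fluorescent secondary at 1:1,000, wash once more and mount.

Collect confocal stacks through well-isolated pyramidal cells, and note where branches leave the section. Describe the sample as brightly labeled pyramidal neurons, and take the dendritic measurements from these unheated sections.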